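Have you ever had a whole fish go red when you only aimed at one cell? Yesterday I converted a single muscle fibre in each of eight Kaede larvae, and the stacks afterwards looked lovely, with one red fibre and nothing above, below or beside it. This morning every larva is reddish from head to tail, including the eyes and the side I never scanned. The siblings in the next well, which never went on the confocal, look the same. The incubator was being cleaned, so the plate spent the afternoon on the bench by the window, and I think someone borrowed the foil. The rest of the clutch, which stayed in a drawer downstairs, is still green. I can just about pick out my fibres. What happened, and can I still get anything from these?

Daylight almost certainly converted them. Enough violet and near-UV light comes through a window to switch Kaede in an afternoon, and your controls fit: the unscanned siblings turned red while those in the drawer stayed green. Your targeting was fine.

The conversion is irreversible, but yesterday's stacks are still valid and you may be able to rescue today's time point.

1. Cover the plate and image the eight larvae as soon as you can, using yesterday's settings if they don't saturate.
2. Find each fibre from yesterday's stack by somite number and position. Muscle fibres stay put, so anatomy is good evidence of identity.
3. Divide red by green after subtracting background, as a fully converted fibre may stand out better in the ratio. The siblings in the next well show what daylight alone did.
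4. Once you're sure of a fibre, you can reconvert it to improve contrast, provided you only need its position and shape.

I wouldn't use these fish to measure red intensity or protein turnover, or to claim that label has spread to other cells. For that, repeat with the larvae from the drawer, which you could do today if their age suits.

Next time, keep the plate in a labelled opaque box, which is harder to borrow than foil, and mount under amber-filtered light with one unconverted sibling alongside as a light-leak check.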